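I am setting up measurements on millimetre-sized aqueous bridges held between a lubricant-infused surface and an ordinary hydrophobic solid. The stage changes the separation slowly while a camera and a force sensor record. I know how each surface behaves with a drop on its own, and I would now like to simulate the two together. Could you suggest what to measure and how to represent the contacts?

Begin by recharacterizing the solid with oil present. Lubricant can cloak the bridge and cross over, yet a plain solid may not hold it as a film. It can instead form a pinning ridge, so both dry angles and a slippery boundary can badly understate the angle range.

1. Cycle a sessile drop's volume on the solid before and after oil reaches it. A wider range indicates pinning. Estimate the oil's own contact angle too.
2. Track radius and angle at each end of the bridge. Expect the infused end to do nearly all the sliding, while the solid sweeps about double its dry range without plateaus.
3. Confirm transfer with dyed oil, and measure the cloaked tension γ by pendant drop.
4. Simulate small ridges at both plates. At each height, solve γ cos θ = γog cos θog − γod cos θod for θod. Here θ is the measured apparent angle, og means oil–gas, od means oil–drop, and oil angles are taken through the oil. Setting both to zero would assume complete lubrication.

The supporting evidence covers one material combination at slow speeds, so do not skip the first step.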